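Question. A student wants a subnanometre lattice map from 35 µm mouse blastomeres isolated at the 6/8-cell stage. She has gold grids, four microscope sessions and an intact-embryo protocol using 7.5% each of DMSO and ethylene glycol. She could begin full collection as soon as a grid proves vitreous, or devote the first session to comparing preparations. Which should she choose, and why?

Model answer. The first option accepts a condition designed for a bulkier object as soon as it passes. Passing establishes that a threshold has been crossed, but not by how far, so any harm from overshooting stays hidden.

Here vitreous ice would conceal about three times the necessary cryoprotectant. This lowers contrast between protein and solvent and probably worsens alignment. She could spend all four sessions on needlessly weak images.

She should therefore compare preparations, lowering the concentration until vitrification fails. For these cells, 2.33% of each is known to work reliably and 1.75% is inadequate. She should incubate for 3 minutes at 1.75% of each, then 3 minutes at 2.33%, and plunge well-spaced cells, alongside grids finished at doses on either side. The remaining sessions go to the lowest dose that is reliably vitreous.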